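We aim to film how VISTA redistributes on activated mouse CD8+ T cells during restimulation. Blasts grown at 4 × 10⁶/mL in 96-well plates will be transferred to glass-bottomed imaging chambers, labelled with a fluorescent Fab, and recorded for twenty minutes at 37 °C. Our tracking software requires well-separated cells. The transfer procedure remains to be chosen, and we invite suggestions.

The instrument demands conditions unlike those in which the cells are grown. The longer a living specimen spends adapting to those, the less it may resemble what you meant to observe.

Separating your cells means diluting them. In plates, these blasts retain VISTA for days when dense but lose it within 24 hours below about 3 × 10⁶/mL. I suspect the same on glass, where overnight settling could leave a faint signal that you would blame on activation or the Fab.

Keep the cells in their dense wells and dilute one aliquot immediately before each recording. Whether contact or soluble factors matter is unknown, so don't rely on conditioned medium. Because loss can occur within hours, freshly stain a spare, unlabelled chamber at the end of a recording and check it against cells straight from the dense culture.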